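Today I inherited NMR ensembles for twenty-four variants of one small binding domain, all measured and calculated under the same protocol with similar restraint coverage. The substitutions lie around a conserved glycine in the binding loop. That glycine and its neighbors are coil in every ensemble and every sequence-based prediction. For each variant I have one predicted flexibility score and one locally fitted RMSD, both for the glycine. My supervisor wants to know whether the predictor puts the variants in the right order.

Each data point is the same loop position, and it stays coil throughout the series. That settles what I need to control for. If I were correlating along a whole chain, the predictor could collect credit just for separating loops from helices and strands, and I would require it to outperform a coil > strand > helix ranking. Across these variants, that ranking gives twenty-four identical values. It cannot explain any ordering, so the straightforward correlation is the right analysis.

I will rank the variants by prediction and by RMSD, assign mean ranks to ties, and take the Pearson correlation of the two rankings. Shuffling the predictions among variants will give me a p-value, and resampling variants will give a confidence interval, which may be wide with so few points. I will also plot the values to see whether a couple of variants carry the trend.

A clear positive result would mean that the predictor orders ensemble spread at this glycine. I would want relaxation data before calling that spread motion.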